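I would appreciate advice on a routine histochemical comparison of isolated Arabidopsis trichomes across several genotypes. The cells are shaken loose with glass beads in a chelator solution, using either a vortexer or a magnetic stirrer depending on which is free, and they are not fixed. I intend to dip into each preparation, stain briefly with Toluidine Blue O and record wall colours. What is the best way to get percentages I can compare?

Pick one way of releasing the cells, fix its speed and duration, and match the staining time to it. A vortexer yields trichomes that mostly go pink-purple in 5 minutes. A gentle stirrer yields trichomes that mostly look blank then, but are coloured an hour in. The difference probably comes from cell damage easing dye entry, so a brief stain could disguise your choice of equipment as a pectin difference.

For stirred preparations, add 20 µL of 0.02% (w/v) aqueous dye to 20 µL of rinsed cells and leave the closed tube for 60 minutes, unlit and at room temperature. Support for that duration is only qualitative. Check it on your reference and a few contrasting genotypes at 5, 30, 60 and 120 minutes, with a vortexed positive control, and settle on a common time after which the stained proportions stop climbing.

View aqueous mounts by brightfield. Report pink-purple, blue-green, mixed and faint/unstained whole cells as percentages of all cells inspected. If plenty are still faint, give them longer before drawing conclusions.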